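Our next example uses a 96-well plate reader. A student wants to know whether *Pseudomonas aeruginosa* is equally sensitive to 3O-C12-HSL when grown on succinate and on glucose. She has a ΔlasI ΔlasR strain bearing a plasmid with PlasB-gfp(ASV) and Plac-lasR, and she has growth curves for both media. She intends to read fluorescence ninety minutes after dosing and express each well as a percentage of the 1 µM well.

Her only copy of lasR sits behind a lac promoter. In this organism, that arrangement can leave cells with no detectable receptor activity, and she would be dividing background by background. It works in some labs' constructs, so she must test hers. She should expose her strain and a ΔlasI, lasR-intact reporter strain to solvent and 1 µM signal for about six hours. Unless hers lights up, she proceeds with the chromosomal receptor.

Next comes the clock. Under constant production, fluorescence approaches its final level with a half-time of ln(2)/(k + µ), where k is decay and µ is growth. The ASV variant's half-life can be near six hours, so growth matters greatly and old fluorescence lingers. She should inoculate with uninduced exponential cells and track fluorescence and density for at least six hours.

Her denominator needs checking too, because 1 µM may fall short of saturation. In each medium, she should pilot half-log steps from 1 nM to 10 µM or beyond, verify that the curve flattens, and then fill in around its halfway point.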